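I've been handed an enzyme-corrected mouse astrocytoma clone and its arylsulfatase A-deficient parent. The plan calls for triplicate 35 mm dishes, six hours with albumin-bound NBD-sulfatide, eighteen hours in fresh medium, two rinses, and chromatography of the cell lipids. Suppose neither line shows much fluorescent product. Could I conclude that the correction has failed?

I'd be making a claim about everything produced from only the portion I had retained. That breaks down when the process under study itself moves evidence into the excluded portion. Population geneticists meet this in non-recombining sequences, where beneficial mutations pull harmful ones to high frequency. Ignoring very common variants hides those hitchhikers, and too much change gets credited to adaptation.

The resemblance is only logical, but it directs me to the medium. As it happens, the labelled products of sulfatide breakdown mostly leave these cells. A working clone could therefore yield an extract nearly as blank as its parent's. Albumin's poor delivery would make the bands fainter still, so I couldn't call the correction a failure.

For an interpretable answer, I'll dissolve 5 nmol of label in 1.5 µL methanol and mix it with 1.5 µL FuGENE HD for each dish. This raises uptake three- to fourfold in the deficient line, probably because anionic sulfatide complexes with the reagent as DNA does. Then I'll pass the chase medium over C18 and run the eluate beside sulfatide, galactosylceramide and fatty acid standards. A working clone should show products there, and the parent almost none.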